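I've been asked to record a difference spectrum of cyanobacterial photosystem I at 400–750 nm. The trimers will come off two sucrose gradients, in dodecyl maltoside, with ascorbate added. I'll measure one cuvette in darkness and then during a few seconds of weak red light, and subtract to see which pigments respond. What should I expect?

Photodamage is the obvious fear, but the light is too weak and brief to make it a concern.

I'm more struck by assigning signals to a complex simply because they come from its fraction. Fellow travellers get counted that way, as when proteins inside tiny vesicles stay in a supernatant and are scored as free in the cytosol. In mutant-versus-wild-type work, loose carotenoid can survive two gradients and fake a pigment change at 350–520 nm.

But that requires unequal amounts on the two sides of the subtraction. My spectra come from the same cuvette, seconds apart. Any loose carotenoid appears in both and cancels.

I'll therefore use the trimers as supplied, let them settle in darkness, record both spectra and subtract dark from light directly. I expect the usual signature of oxidised P700, the reaction centre's chlorophyll pair, with bleaching near 700 and 430 nm.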